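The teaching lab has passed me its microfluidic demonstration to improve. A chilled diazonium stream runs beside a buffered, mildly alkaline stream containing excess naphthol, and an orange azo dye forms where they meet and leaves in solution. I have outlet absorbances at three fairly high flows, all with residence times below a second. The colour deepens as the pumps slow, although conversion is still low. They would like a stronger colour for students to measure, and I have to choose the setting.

Is there any reason not to slow down? Doing so can backfire when diazonium and iodide are used to graft graphite, where iodine apparently builds up and consumes the aryl radicals. My second stream is naphthol, though. Azo coupling needs no radicals and produces no iodine, and the dye is stable over these times. Extra residence simply allows more mixing and reaction. I'll halve both flows, let the outlet reading settle, and repeat until the colour is strong enough or levels off, keeping the absorbance within the instrument's linear range.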